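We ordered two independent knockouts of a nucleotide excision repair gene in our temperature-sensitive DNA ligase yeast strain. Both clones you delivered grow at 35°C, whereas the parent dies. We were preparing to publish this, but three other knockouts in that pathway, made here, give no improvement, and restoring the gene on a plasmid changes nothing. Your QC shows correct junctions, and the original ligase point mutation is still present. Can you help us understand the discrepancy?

The likeliest explanation is that the clones we supplied carry a second change that suppresses the ligase defect, possibly by restoring the protein, so please hold off publishing. Your plasmid result and the other three knockouts both argue against loss of excision repair being the cause. Correct junctions and a retained point mutation don't exclude changes elsewhere. Nor does having two clones, since ligase mutants both generate suppressors and select for them.

Many temperature-sensitive proteins are unstable, so measure the ligase first. Grow wild type, the parent and both clones at 25°C, shift to 35°C for about three hours, and immunoblot with a loading control. If the clones keep ligase that the parent loses, that probably explains their growth, though not what restored it. An unchanged blot still allows a suppressor that improves activity or bypasses the defect.

I'd consider these causes, in order:

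1. An unlinked suppressor may have been present in the starting culture or selected separately in each clone, even at permissive temperature. Sequencing both clones and the parent should identify candidates, and an identical new variant in both would point to a shared origin.

2. The mutant ligase gene may have gained a copy, often through an extra chromosome. More of a partly active enzyme can be enough at 35°C, and our checks would look normal. Read depth or qPCR will show this. The ligase reads should also be checked for a second mutation or a wild-type copy.

3. The cassette may be affecting a neighbouring gene, which would explain why both clones fail to complement. A marker-free early stop codon would avoid that.

4. The knockout could have a real effect outside excision repair, with the plasmid failing to express. This is quick to check, because a working plasmid should restore UV resistance.

To establish the cause, cross each clone to a ligase mutant of the opposite mating type, dissect about 20 tetrads at 23 to 25°C, and score the marker and growth at 35°C. If they segregate independently, the deletion isn't responsible. If they always travel together, it is the deletion or something close by.

Meanwhile, remake the knockout from your own frozen parent, keeping it cool, and spot four to six transformants at 25, 30, 33 and 35°C. They face the same selection, so blot any that grow better. Please send us that parent so we can compare it with the delivered clones and work out replacements. Keep the originals, since the suppressor may be worth publishing itself.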